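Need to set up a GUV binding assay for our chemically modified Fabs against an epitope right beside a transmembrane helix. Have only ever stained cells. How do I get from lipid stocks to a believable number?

I'd put a synthetic peptide containing the epitope and transmembrane helix into GUVs, titrate fluorescent Fab, and fit confocal rim intensity to get an apparent Kd. A lipid-anchored epitope is easier to handle, but may present differently.

1. Mix POPC with 0.1 mol% far-red lipid dye at 1 mg/mL in chloroform, adding 20 to 30 mol% cholesterol if relevant. If your modifications are aromatic or otherwise membrane-seeking, start with 3 mol% DSPE-PEG2000 as a coat. Such Fabs can stick to bare vesicles, especially with cholesterol, even when clean on antigen-negative cells, whose glycocalyx probably shields the lipid. Add peptide from trifluoroethanol at about one per 500 lipids. Prepare a peptide-free mix too.

2. Spread 10 to 20 µL on each of two ITO slides and dry under vacuum for an hour.

3. Electroform in about 300 mM sucrose at 10 Hz and 1 to 2 V for two hours. Use the vesicles that day. Swelling on PVA gel is a good alternative if you lack the equipment or need salt during growth.

4. Block glass chambers with 1 mg/mL BSA. Add vesicles with a cut tip to buffered saline matched to the sucrose osmolarity, and let them settle. Avoid detergents and fixatives.

5. Label the Fabs with about one hydrophilic dye each, such as Alexa 488, and remove free dye and aggregates. Try eight to ten concentrations from 1 nM to 3 µM. Incubate for 30 to 60 minutes, checking that a later reading agrees, and don't wash.

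6. Image the equators of 30 or more clean, unilamellar vesicles per condition, using sequential channels and fixed, unsaturated settings. Include a well without Fab to check bleed-through.

7. Subtract local background and the peptide-free signal, correct for labelling ratio, and fit a binding curve. Report the mean and spread from three independent preparations.

Run every Fab on peptide-free vesicles, because chemical modifications can add membrane affinity of their own. If using PEG-lipid, titrate it from 0 to 5 mol% for each lipid mixture, keeping the lowest level that brings your stickiest Fab, at its top concentration, down to the unmodified parent's background on these blanks. Include the parent each day, and confirm specificity with an epitope mutant or unlabelled competitor. Keep cholesterol-free, peptide-bearing vesicles as a positive control, since cholesterol-rich membranes may hide an epitope this close to the bilayer.

Keep vesicles sparse so that they don't deplete the Fab: halving their number should leave the Kd unchanged. If a curve won't plateau, report binding relative to the parent at a fixed concentration.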